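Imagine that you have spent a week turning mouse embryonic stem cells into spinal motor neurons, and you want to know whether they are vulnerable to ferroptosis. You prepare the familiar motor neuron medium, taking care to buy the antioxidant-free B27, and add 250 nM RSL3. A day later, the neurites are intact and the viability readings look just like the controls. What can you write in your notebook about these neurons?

You can write only that they survived in that medium. Read its recipe for thiols and antioxidants, and you will probably find β-mercaptoethanol, or BME, at around 0.1 millimolar. You may object that BME supplies cysteine, whereas RSL3 attacks GPX4 downstream. Yet BME can protect against RSL3 as well. Radical scavenging is one unproven explanation, and laboratories have had mixed results, so try it yourselves.

Divide one differentiation between media differing only in BME, at equal density. Really change the medium, and keep BME out of that arm's drug dilutions. Adding an equal volume merely halves it. Make sure the vehicle wells stay healthy.

Now titrate RSL3 twofold, from two micromolar to below one nanomolar, and wait 24 hours. Within each medium, subtract the cell-free blank from treated and vehicle readings, divide treated by vehicle, and multiply by a hundred. The EC50 with BME over the EC50 without it tells you the protection. Choose future doses from the BME-free curve, and confirm ferroptosis with one micromolar ferrostatin-1 rescue and BODIPY-C11 oxidation in cells lacking GFP.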